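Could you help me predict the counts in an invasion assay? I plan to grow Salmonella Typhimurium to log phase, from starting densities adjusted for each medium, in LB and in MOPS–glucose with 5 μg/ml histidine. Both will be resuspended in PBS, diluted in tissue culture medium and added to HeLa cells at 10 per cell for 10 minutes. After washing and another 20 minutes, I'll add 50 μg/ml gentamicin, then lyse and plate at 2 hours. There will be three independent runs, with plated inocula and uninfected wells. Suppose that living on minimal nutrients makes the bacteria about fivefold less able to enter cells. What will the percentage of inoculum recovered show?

Let's start with what we count. The percentage recovered is the fraction of bacteria that enter, multiplied by their survival and growth inside the cells until lysis. Dividing by each plated inoculum corrects for modest differences in the live bacteria added.

We might worry that slower growth in MOPS leaves the cultures at different growth phases, since invasion genes are sensitive to this. Comparing early log with late log could shift entry severalfold. However, you are adjusting the starting densities to harvest both in log phase, so a mismatch large enough to hide a fivefold effect is unlikely. Could the histidine run out if the strain needs it? We have about 30 μM, roughly enough for an optical density of 0.5 to 1, which accommodates an ordinary log-phase harvest.

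Next we ask whether events after entry could erase the gap. Both groups share the same medium from infection onwards, and ten minutes of contact gives little time to rebuild invasion machinery. Intracellular Salmonella also multiply little in the first two hours. Closing the gap would take more than two extra doublings by the MOPS group, which is implausible in that window.

So we should expect the percentage recovered from MOPS cultures to be about one fifth of that from LB. If LB gave 1%, for illustration, MOPS would give about 0.2%. Absolute values will probably move between runs more than the ratio does, and uninfected wells should give no colonies.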